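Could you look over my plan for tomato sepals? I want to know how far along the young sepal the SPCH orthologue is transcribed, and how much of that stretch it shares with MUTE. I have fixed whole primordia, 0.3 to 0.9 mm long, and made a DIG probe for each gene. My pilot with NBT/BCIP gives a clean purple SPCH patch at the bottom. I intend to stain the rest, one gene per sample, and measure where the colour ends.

Keep your probes, but measure the boundaries with tyramide-amplified fluorescence. NBT/BCIP can reveal a strong patch while missing lone expressing cells farther up, which would shorten both your SPCH domain and the shared stretch. That risk remains with one gene per sample.

After the stringency washes, quench endogenous peroxidase with hydrogen peroxide and block. Incubate with mouse anti-DIG and then peroxidase-conjugated goat anti-mouse, washing after each. Develop with Alexa Fluor 488 tyramide, adjusting the kit's conditions until sense controls stay blank.

Give the sepals two days in ClearSee containing 1% Calcofluor White, mount in ClearSee, and take confocal stacks all the way to the tip. Count clustered dots inside cell outlines, checking in orthogonal views that they are epidermal. Divide each cell's distance from the base by sepal length, and compare the genes in sepals of similar size. This gives you regional overlap.

The evidence for missed cells is qualitative and limited to SPCH in leaves of one species, so run a few sepals with NBT/BCIP alongside to see whether yours differ.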